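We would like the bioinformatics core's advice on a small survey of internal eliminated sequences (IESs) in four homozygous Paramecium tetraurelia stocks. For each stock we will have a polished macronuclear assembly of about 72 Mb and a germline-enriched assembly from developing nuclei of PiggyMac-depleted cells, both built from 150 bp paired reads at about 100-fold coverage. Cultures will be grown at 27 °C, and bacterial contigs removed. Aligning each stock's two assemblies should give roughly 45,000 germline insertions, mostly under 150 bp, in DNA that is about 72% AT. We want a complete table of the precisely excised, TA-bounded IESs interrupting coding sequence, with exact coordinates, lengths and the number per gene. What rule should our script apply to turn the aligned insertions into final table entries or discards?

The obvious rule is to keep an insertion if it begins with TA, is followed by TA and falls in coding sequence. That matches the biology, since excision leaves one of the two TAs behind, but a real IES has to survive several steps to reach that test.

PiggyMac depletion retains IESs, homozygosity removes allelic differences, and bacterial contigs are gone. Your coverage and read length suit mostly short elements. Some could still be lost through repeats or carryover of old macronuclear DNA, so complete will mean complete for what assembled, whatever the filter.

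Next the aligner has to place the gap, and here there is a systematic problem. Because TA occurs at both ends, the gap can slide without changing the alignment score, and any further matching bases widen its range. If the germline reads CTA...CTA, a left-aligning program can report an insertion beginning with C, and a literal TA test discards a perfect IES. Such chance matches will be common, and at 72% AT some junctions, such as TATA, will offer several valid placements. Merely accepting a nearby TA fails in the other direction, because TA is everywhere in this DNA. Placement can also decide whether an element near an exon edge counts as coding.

Sliding each gap through its equivalent placements, and requiring a TA-bounded deletion that reproduces the macronuclear junction, deals with this. What would be left in the discard file? I would expect assembly errors and imprecisely eliminated DNA, and nothing in your design suggests otherwise. But a complete table depends on that expectation, and here a limited amount of experimental evidence supplies something that argument would not. Some rejects are two genuine IESs separated by one or a few retained bases. They align as one insertion, and removing the whole stretch also removes the spacer, so the junction test fails.

You can reveal them by looking for two nearby TAs at the macronuclear junction, then seeking those TAs with the same spacer inside the germline segment.

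So accept the exact single deletions first, and run that search on every failure before discarding it. Record two IESs when both parts are TA-bounded and at least about 26 bp long, their joint removal restores the macronuclear sequence exactly, and reads support the spacer and outer junctions. For each element, report the leftmost valid germline interval, the retained TA's position and the length including one TA. Then intersect with coding sequence and count per gene, flagging entries whose alternative placements disagree about coding status.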